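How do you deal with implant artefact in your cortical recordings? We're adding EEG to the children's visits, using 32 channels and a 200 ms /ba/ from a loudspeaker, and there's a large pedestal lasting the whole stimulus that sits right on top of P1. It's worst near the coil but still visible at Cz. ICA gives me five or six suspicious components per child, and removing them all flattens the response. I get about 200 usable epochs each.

I'd model and subtract the pedestal, and use ICA sparingly. Artefact and P1 are both time-locked, so your components probably contain some of each. Your 200 epochs should be enough.

1. Check filtering first, since it can smear the pedestal into P1. Inspect unfiltered averages, interpolate across the onset and offset spikes, and high-pass at about 0.1 Hz. Apply the 30 Hz low-pass after cleaning.

2. Drop channels beside the coil and reference to the opposite mastoid, if unimplanted, because an average reference spreads artefact.

3. Remove components one at a time, watching Cz. Take only those centred near the implant with abrupt edges at stimulus onset and offset. Keep any with a delayed, rounded frontocentral peak.

4. Fit the remaining pedestal in each channel, using the stimulus envelope or a channel near the coil as a template, and subtract it. The latter captures processor compression but may contain some neural signal.

To check the result, record a short block with much faster presentation. The cortical response should shrink while the artefact stays roughly constant.

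If separation still fails, try reference positions across the forehead to find where the pedestal vanishes at Cz. Alternatively, use a 20 to 30 ms sound so the artefact ends before P1, at the cost of comparability with /ba/. Pilot this on an adult implant user to save the children's patience.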